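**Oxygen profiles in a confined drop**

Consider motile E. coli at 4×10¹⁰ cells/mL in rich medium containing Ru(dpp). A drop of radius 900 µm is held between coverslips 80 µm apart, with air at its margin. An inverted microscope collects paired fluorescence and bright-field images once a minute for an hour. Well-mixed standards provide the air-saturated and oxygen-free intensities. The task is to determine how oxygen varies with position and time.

Oxygen penetrates a distance L = √(D·c_sat/(k·n)). Taking diffusivity D = 2×10⁻⁵ cm²/s, solubility c_sat = 1.5×10¹⁷ molecules/mL and uptake k = 3×10⁵ molecules per cell per second, this density n gives about 160 µm. Much of the drop should therefore become anoxic. Cells there cease swimming and form a deposit that scatters light, producing dimness easily mistaken for oxygen. Mixed standards do not reproduce this geometry.

The essential operation is to segment the deposit in every bright-field image, confirming immotility at high magnification. A single outline will not serve, because the core can grow or erode. It is masked and recorded as anoxic by inference.

Only the motile shell is converted. Its background-corrected intensity is averaged by distance from the margin and normalised as F = I/I_air. Linear quenching then gives c/c_sat = (F₀/F − 1)/(F₀ − 1), F₀ being the oxygen-free value. The dense marginal band is flagged as uncertain.

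A sound analysis yields an initial shell width near L and almost no oxygen beside the core.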